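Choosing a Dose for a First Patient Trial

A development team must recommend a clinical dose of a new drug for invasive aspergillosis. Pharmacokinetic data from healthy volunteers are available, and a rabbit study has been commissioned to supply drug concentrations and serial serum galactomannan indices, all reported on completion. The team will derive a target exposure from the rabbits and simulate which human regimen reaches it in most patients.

The simulated dose inherits any error in the rabbit target. Some rabbits have high galactomannan before infection and remain high regardless of therapy. Their apparent failure tends to raise the target, so an adequate human dose may be rejected. Baseline subtraction is an unreliable repair because background can conceal the response, while exclusion at completion sacrifices precision.

The commission should therefore require baseline results while animals can still be exchanged. Rabbits are tested during acclimatization, before catheter placement, against a predefined threshold based on 0.5 and checked locally. Those persistently positive on fresh samples are replaced. A further test within a day before inoculation is read before randomization. Filling N places requires about N/(1 − p) animals. The failure fraction p is poorly known and should be estimated from the first batch.

If baseline-positive rabbits have already been treated, remove their galactomannan data blind to treatment and retain their pharmacokinetics. Fit the exposure-response curve, benchmark the target against a licensed drug's effect at human exposures, and repeat the calculation with those animals included to show how far the recommended dose moves.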